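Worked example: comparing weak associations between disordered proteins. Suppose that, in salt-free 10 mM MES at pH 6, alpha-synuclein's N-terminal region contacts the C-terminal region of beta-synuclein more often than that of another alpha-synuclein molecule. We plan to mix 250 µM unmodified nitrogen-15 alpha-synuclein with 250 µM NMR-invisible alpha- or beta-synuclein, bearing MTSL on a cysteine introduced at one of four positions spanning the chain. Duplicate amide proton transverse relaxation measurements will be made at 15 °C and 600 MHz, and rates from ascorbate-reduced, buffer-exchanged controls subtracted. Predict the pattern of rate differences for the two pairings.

The spin label requires a cysteine substitution and adds a small, somewhat hydrophobic side chain, so we should consider whether it could create the contacts it reports. These chains have no stable fold to disrupt, and their attraction in salt-free buffer arises from charges spread over dozens of residues. Changing one residue in roughly 140 should have mainly local effects. Both partners carry the same label, four positions are sampled, and the observed protein is unmodified. The label is therefore unlikely to reverse the comparison.

Subtracting the reduced control leaves the paramagnetic relaxation enhancement. Because only the nitrogen-15 chain is observed and only its partner carries the radical, this reports intermolecular encounters. Its inverse sixth-power dependence on distance makes even brief approaches visible.

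With the label in the partner's acidic C-terminal region, we expect a broad band of positive rate differences across alpha-synuclein's N-terminal region, larger with beta-synuclein than with alpha-synuclein. Labels in either partner's N-terminal region should give the reciprocal pattern, enhancing relaxation in the observed C-terminal tail, although our premise does not rank those two profiles. Central labels and the hydrophobic middle of the observed chain should generally give smaller effects.

Both pairings should thus show transient head-to-tail contacts, with the stronger N-terminal enhancement coming from C-terminally labelled beta-synuclein.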